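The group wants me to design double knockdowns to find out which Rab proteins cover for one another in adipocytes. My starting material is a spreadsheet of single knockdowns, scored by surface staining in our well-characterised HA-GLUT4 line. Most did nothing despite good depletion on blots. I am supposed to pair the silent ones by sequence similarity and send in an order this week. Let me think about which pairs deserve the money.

Every pairing assumes those singles really are silent. Yet tagged GLUT4 can look healthy while missing effects on the native transporter, so there may be no redundancy to explain. I'll first retest the leading singles on endogenous GLUT4 in parental cells. I'll also run ten known regulators through both lines and regress reporter on parental responses, each relative to non-targeting siRNA, with endogenous transferrin receptor as the control cargo. If only the receptor gives a slope near one, the spreadsheet's negatives are unreliable. Pairs get ordered for singles that stay silent in parental cells.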